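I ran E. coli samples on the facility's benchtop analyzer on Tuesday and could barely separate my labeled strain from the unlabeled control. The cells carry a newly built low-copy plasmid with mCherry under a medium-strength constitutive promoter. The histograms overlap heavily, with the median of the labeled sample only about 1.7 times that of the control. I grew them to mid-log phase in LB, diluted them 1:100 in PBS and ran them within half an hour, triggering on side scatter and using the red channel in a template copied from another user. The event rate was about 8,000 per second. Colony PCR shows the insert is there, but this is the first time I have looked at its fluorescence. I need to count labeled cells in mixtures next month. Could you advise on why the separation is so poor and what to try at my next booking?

I suspect the wrong laser or channel. mCherry needs roughly 561 nm excitation and a filter near 610/20, whereas "red" often means a 488 or 640 nm laser, which excite it poorly or barely at all. Ask the facility, and book another instrument if necessary.

Next time, bring a known bright mCherry strain:

- If that also looks dim, correct the channel and raise the gain until unlabeled cells sit above the noise.
- Run PBS alone, since debris could be swamping your cells. Filter the buffer, adjust the threshold, and aim for 1,000 to 2,000 events per second.
- If only your strain is dim, allow an hour or two in aerated PBS for maturation, and sequence the plasmid.

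Failing that, use a stronger promoter, or sfGFP if you only have 488 nm excitation. If you rebuild with a short promoter, copy its upstream junction from a bright construct, since RNA polymerase contacts that DNA and a different scar can weaken expression. Validate with known mixtures before counting.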